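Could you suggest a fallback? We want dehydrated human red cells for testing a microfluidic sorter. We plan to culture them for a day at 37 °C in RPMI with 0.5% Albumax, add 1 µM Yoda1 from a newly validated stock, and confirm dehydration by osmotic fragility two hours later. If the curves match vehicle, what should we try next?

Most people would blame degraded drug, but your stock is newly validated.

I would look at your single stopping time. Whenever a response develops more slowly than expected, an early test makes a working treatment look useless. Knocking down the protein DPP6 in cultured cerebellar neurons can seem ineffective in young cultures yet clearly change their electrical behaviour after two weeks, probably because they have matured.

Your two-hour sample is like that early recording, and could make you discard a usable batch. This dose dehydrates red cells within 30 minutes in saline with 2 mM calcium, but needs about 6 hours in RPMI/Albumax, probably because calcium is lower. Expect overlapping curves through roughly 3 hours.

So try waiting. Sample at 0.5, 3, 6 and 24 hours, each with donor-matched vehicle, and run the 30-minute saline treatment as a positive control. Harvest for the sorter once the curve has moved clearly toward lower tonicity.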